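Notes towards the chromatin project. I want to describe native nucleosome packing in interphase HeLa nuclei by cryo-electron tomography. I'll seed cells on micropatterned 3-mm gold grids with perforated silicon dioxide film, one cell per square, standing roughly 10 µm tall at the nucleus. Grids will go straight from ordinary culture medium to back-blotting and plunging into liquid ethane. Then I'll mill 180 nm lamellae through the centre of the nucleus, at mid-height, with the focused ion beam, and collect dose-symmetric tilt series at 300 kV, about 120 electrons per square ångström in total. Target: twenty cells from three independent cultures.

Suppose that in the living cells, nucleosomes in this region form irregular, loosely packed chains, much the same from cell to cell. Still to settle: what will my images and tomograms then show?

Your images will depend first on whether the middle of the nucleus vitrifies. Plunging reliably vitrifies unprotected cellular material only to a depth of a few micrometres, because heat must escape through the cell itself. Your target lies roughly 5 µm from either surface, further if medium remains, and the nucleus is rich in water. Ordinary medium provides almost no cryoprotection, and milling afterwards only exposes whatever ice has already formed.

That matters at the scale you want to measure. Growing crystals exclude proteins and solutes, so even crystals tens of nanometres across can displace 11 nm nucleosomes and crowd them together. Your lamella thickness and dose are reasonable, but twenty cells would all share the same freezing problem.

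I would expect most of these lamellae to show crystalline ice, with patches flashing dark and bright as you tilt, Bragg reflections in Fourier transforms, and streaky, poorly aligned reconstructions. Where segregation is stronger, chromatin will look falsely clumped around empty spaces. An occasional thinner cell may vitrify, but you are unlikely to recover the native loose chains consistently.

For central nuclear regions, I would use high-pressure freezing followed by waffle-style milling or lift-out. Brief exposure to roughly 10% glycerol before plunging is an easier alternative, although its osmotic effects could alter packing, and larger patterns that let the cells flatten would also help. Check the ice in a few pilot lamellae before collecting the full set.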